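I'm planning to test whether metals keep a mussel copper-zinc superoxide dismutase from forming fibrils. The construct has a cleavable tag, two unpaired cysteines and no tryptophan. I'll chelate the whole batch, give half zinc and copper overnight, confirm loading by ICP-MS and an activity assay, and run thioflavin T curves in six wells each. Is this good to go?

Look at the overnight step, where something you intend as a ligand is also a catalyst. Whenever a treatment can reach several susceptible groups, you may recover a close relative of the molecule you wanted. In organic synthesis, hot thiolate meant to remove two methyl groups from a biaryl can also expel a sulfur, leaving a product with just the NMR symmetry expected.

Your susceptible groups are the unpaired cysteines. With SOD1, adding metals back can oxidize them irreversibly, although ICP-MS and activity both look ideal. The product can fail to aggregate where cell-metalated protein does, probably because of this damage. I can only suspect the same in mussel protein, but you would be giving the metals too much credit.

So hold some back from chelation, measure its metals and include it in the assay. Incubate all three preparations at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C, then run a gel. If reloaded protein shifts less than untreated protein, it has lost thiols, and your comparison should be untreated versus metal-free.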